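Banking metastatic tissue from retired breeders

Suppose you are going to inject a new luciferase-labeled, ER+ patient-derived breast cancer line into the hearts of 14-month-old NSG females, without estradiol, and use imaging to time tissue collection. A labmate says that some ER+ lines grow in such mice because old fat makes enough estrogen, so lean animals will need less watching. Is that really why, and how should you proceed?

That explanation is only possible. Estrogen from outside the ovaries might sustain the cells, or aged tissues might substitute for it. Neither is demonstrated.

1. Pilot your line without estradiol in aged and young ovariectomized mice for three to four months, since some FGFR1-amplified ER+ lines spread in aged NSG females unsupplemented.
2. Image head and body separately against tumor-free background, because growth can occur in both.
3. Schedule collections from the aged results, as young hosts can mislead.
4. Until then, monitor every mouse, lean or heavy, for systemic disease.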